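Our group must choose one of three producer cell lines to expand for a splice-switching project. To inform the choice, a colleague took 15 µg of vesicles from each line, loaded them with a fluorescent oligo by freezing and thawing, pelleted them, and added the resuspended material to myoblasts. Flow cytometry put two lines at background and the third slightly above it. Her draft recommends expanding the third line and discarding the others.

Review: The ranking cannot yet support that decision. Every sample was ultracentrifuged after loading, and with so little material that step can wipe out nearly the whole signal. The apparent winner may simply be the tube from which a little pellet was recovered.

Repeat the comparison with unpurified mixtures. For each line, load an equal vesicle mass with 1 nmol of oligo in 20 µL of Opti-MEM, then dose the myoblasts with all of it in a final 250 µL. Include wells containing the same buffer and 4 µM oligo alone. Match the starting amount, since the unloaded majority reaches the cells too. After four hours, wash the cells and calculate:

Line score = fluorescence with that line's mixture − fluorescence with oligo alone.

Rank on replicate scores and show percent positive. If the gaps are narrow, titrate toward 50 µg, bearing in mind that natural vesicles may deliver only modestly. Support for the pelleting loss is still slim, so test it here with capture beads before and after a spin. The chosen line will also need a splicing assay, because uptake does not prove activity.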